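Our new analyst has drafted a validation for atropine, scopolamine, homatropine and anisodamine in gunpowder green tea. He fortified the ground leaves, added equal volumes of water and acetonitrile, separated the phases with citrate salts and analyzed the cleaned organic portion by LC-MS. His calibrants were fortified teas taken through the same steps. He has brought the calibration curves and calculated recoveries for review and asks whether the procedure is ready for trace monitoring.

The draft cannot yet show that the extraction works well. His calibrants suffer the same losses as his samples, so calculated recovery may approach 100% even when little analyte reaches the vial. The step to question is the water, which tends to cut these peaks considerably. Tropane alkaloids carry a positive charge in citrate buffer, and the aqueous phase probably keeps them.

His starting point should be 2.5 g of dry leaf powder in 20 mL of acetonitrile only, with a one-minute vortex and a half-hour shake before about 1.6 g of salts. Anisodamine may gain nothing from the shaking, but the other three should benefit.

The case against wetting is still preliminary, so he should test it with the acetonitrile volume fixed. Each version needs uncorrected areas for tea fortified before extraction (A), extract fortified afterward (B) and a matching solvent solution (C). A/B measures true recovery, and B/C exposes suppression. Unless those favor water, he should omit it. Before monitoring begins, he should also confirm on naturally contaminated tea that his results agree with an acidified aqueous methanol extraction.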